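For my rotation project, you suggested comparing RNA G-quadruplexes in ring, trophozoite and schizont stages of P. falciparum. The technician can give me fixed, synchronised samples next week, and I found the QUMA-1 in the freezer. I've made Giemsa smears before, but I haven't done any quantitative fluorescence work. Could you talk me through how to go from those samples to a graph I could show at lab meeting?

Aim for a plot of RNase-sensitive QUMA-1 signal at each stage. Although RNA-selective in human cells, the dye appears to stain DNA substantially in these parasites, so raw intensity could rise simply because schizonts contain more DNA. Pilot the digestions below on one sample first. Check staging by Giemsa and ask how the cells were fixed, because glutaraldehyde adds autofluorescence.

Settle cells on poly-L-lysine coverslips and permeabilise with 0.1% Triton for ten minutes. For each stage, treat parallel coverslips for one hour at 37°C with buffer only, DNase I (0.12 U/µl), RNases A and T1, or both digestions, and keep a no-dye control. Stain with 1 µM QUMA-1 for 30 minutes in the dark, adding DAPI, whose loss confirms DNA digestion. Wash three times in PBS.

Take confocal z-stacks with a 63x or 100x oil objective, using the red channel for QUMA-1. Set exposure on the brightest stage without saturating, then keep it fixed. Choose fields by brightfield, aiming for 50 to 100 singly infected cells per stage and treatment.

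In Fiji, make sum projections, outline parasites using brightfield, and measure area, mean and integrated intensity. Subtract background measured in nearby uninfected red cells, scaled by area for the integrated values.

Plot each parasite as a dot, grouped by stage and treatment. The drop from DNase alone to double digestion is your candidate RNA quadruplex signal. If there is little drop, you cannot compare abundance this way. Show both total and mean intensity, since bigger parasites contain more RNA anyway. One batch makes a good preliminary graph for lab meeting. For statistics, use the medians from three independent cultures, and overlay those on the dots.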